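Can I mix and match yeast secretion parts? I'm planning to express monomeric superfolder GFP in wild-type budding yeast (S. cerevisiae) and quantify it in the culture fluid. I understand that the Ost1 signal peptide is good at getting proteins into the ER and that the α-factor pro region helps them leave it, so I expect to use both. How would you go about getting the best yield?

Most of what the pro region does for this GFP is to improve ER entry, with export a smaller contribution. Given only the α-factor signal peptide, the protein largely remains cytosolic. Given Ost1, it enters with or without the pro region. My own view is that Ost1 gets it moving through the membrane during translation, before folding can interfere.

The benefits therefore don't add up, and in your host the two-part leader actually secretes less than Ost1 alone. Both lose some GFP to the vacuole through the receptor Vps10, but the two-part version loses a greater proportion.

You'll hear of different outcomes from different labs, and with some proteins the hybrid or the ordinary α-factor leader comes out ahead. Here is how to settle it for yourself.

1. Make your main construct by placing GFP immediately after Ost1. In the same backbone, make the hybrid and a version with the complete α-factor leader.
2. Choose a few transformants of each with equal copy number, and culture them identically.
3. Run both the culture fluid and the cells on an immunoblot. Intensity tells you how much is released or retained, and size tells you whether the leader came off.
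4. Add mass spectrometry if you need a precise N-terminus. I'd expect the direct fusion to be the most uniform, since it bypasses cleavage by Kex2 and Ste13.
5. Rank the leaders by secreted, correctly processed GFP.
6. If the best is still disappointing, look for vacuolar fluorescence. If you find it, remove domain 1 of Vps10 (vps10-104). That buys around 2.5-fold with the direct fusion and around eightfold with the hybrid. Avoid deleting the whole gene, which disrupts the carboxypeptidase Y sorting that this allele largely spares.

For your GFP, start without the pro region, and put it back only if your blot favours it.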